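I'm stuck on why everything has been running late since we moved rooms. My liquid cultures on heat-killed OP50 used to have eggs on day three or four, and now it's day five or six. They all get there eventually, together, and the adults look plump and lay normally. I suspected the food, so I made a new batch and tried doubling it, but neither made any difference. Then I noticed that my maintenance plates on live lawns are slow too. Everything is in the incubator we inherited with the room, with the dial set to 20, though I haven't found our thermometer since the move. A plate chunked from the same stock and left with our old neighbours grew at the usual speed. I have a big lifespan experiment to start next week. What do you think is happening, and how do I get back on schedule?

Your inherited incubator is almost certainly running cold. Healthy, synchronous worms that are slow on both foods point to temperature, and the same stock growing normally with your old neighbours argues against a genetic change. Taking about one and a half times as long suggests it's really around 15 to 16 °C.

Borrow a reliable thermometer today, stand it in a bottle of water on the shelf you use, and read it after a few hours and again in the morning. A data logger is even better, since it will catch overnight dips. Check the top and bottom shelves too.

If the temperature is low but steady, adjust the dial until you measure 20 °C, letting it settle between changes. If it swings or follows the room, suspect the thermostat or fan, and use another incubator until it's serviced. If it really holds 20 °C day and night, look next at anything the plates and liquid share that changed in the move, especially the water and salt stocks. Splitting synchronised worms between your media and your neighbours', in both incubators, will separate those possibilities.

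To stay on schedule, move your stocks to your old neighbours' incubator now and keep them well fed. That gives you about two generations at a true 20 °C before you synchronise, which is worthwhile because rearing temperature can affect lifespan. Meanwhile, put freshly laid eggs on a live lawn in your adjusted incubator. N2 should start laying in about three days.

Start next week if that plate is on time and the temperature has stayed within about half a degree of 20 °C for 48 hours. Otherwise, run the whole experiment in borrowed space, so you needn't switch midway. Leave a logger beside the worms throughout, and flag any data collected since the move, as they probably aren't comparable with your earlier results.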